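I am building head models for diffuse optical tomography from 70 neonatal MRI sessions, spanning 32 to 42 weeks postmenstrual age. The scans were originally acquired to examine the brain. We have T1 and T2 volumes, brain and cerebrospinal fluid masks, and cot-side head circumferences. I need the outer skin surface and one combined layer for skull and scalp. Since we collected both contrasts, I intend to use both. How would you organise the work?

Build the surface from T1 only. Supplying Betsurf with T2 as well can almost double its average error in newborns. Even without T2 it can miss locally by around a centimetre, whereas simple thresholding tends to keep the worst misses to several millimetres.

1. Remove scans with clipped scalp, or with motion or swelling that alters the outline. Clipping alone may cost you half of these brain scans.
2. Select the T1 cutoff giving the largest w0 × w1 × (m0 − m1)², where w denotes the voxel proportion and m the mean intensity of each class.
3. Fill the mask axially, coronally and sagittally. Its one-voxel border is your surface, and subtracting brain and fluid from the filled mask gives your layer.
4. Because this guidance has a narrow basis, trace roughly three babies at four ages each, and have two retraced independently.
5. Score thresholding and T1-only Betsurf by two-way nearest-boundary distance. Given similar means, prefer the lower 95th percentile and maximum.
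6. Check circumferences against the cot-side values, aiming for a correlation around 0.9 without systematic offset.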